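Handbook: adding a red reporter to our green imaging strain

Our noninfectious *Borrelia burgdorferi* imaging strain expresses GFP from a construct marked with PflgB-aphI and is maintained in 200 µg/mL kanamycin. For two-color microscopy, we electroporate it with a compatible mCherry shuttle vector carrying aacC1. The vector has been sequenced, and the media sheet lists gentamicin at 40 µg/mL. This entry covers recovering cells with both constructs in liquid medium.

Calling growth at 40 µg/mL gentamicin a success could put untransformed cells in the freezer. PflgB-aphI can raise gentamicin's minimum inhibitory concentration (MIC) about fourfold, from roughly 20 to 80 µg/mL.

1. Before electroporating, test the green parent in twofold gentamicin dilutions, because protection may differ between backgrounds.
2. Keep kanamycin at 200 µg/mL and use at least 80 µg/mL gentamicin, never below the parent's MIC. Cells with aacC1 tolerate several times more.
3. Carry a no-DNA culture through the whole selection, because denser, longer cultures may outgrow a dose that passed titration.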